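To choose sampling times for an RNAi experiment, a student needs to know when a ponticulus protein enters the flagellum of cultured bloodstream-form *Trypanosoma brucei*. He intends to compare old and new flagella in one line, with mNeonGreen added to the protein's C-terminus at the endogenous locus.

**Why might this mislead?** In procyclic cells, C-terminal tagging disrupts ponticulus proteins' enrichment in old flagella. He should check for that in bloodstream forms.

**What should he add?** He needs an N-terminal fusion with the native 3′ untranslated region, again using mNeonGreen, because slow fluorophores can imitate lateness.

**Which timing should he use?** He should compare new-to-old intensity per unit length, after background subtraction, at similar growth stages. If the lines match, he can schedule from their shared pattern. Otherwise, he should schedule from antibody staining of untagged cells.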